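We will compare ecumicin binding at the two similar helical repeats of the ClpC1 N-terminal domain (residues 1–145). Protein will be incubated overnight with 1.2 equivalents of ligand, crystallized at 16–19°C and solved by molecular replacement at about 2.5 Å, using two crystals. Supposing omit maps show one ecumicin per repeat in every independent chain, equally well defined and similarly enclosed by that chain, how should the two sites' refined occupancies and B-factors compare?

I'll start by following the ligand, since 1.2 equivalents spread over two sites gives an average occupancy of at most 0.6 in the tube. Ecumicin is hydrophobic, so some may also stay on the plastic or precipitate overnight. Does that cap the occupancy in the crystal? It would if the lattice accepted empty, singly loaded and doubly loaded protein equally. But a cyclic peptide of about 1.6 kDa is a substantial addition to a 16 kDa domain, and it is likely to affect both conformation and packing. Crystals can select the doubly loaded form and leave the rest in the mother liquor. There is enough ligand to fill both sites on up to 60% of the protein, which is ample for growing crystals. Some could leach out during cryoprotection, but a brief transfer should remove little of an enclosed, poorly soluble ligand.

Next I wonder whether the lattice has trapped ecumicin at a site it would otherwise ignore. For that, I would expect a ligand held mainly by neighbouring molecules, or one whose presence varies with packing. Here both ligands are similarly enclosed by their own chain, at related repeats, in every independent copy. That makes a packing artefact unlikely.

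Finally, the density becomes refined numbers. At 2.5 Å, occupancy and B-factor partly compensate for each other, so I would refine one grouped occupancy per ligand and compare its B-factors with those of the contacting residues. A difference of roughly 0.1 in occupancy would mean little, while a much larger one should already have shown in the omit maps.

I therefore expect the two sites to have similar occupancies, probably near full (roughly 0.8–1.0), and similar B-factors close to those of the surrounding protein, in both crystals. That supports two ecumicins per domain, although it does not establish equal affinities in solution.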